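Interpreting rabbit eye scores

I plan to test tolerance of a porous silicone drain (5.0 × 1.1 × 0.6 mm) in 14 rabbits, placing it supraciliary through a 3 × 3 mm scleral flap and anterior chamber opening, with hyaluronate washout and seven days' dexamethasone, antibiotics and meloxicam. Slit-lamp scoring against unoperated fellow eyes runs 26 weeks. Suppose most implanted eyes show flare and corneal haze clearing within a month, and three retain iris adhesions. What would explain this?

The operation itself is the most likely explanation for the early flare and haze, and it could also account for the three adhesions. The drain may contribute, but comparison with unoperated eyes cannot separate its effect from that of inserting it.

Opening the anterior chamber and dissecting beside the ciliary body disrupts the blood–aqueous barrier. Rabbits respond particularly strongly, leaking protein and fibrin into the aqueous, which produces flare. Instrument contact, irrigation and any pressure rise from residual hyaluronate can cause temporary corneal oedema. Fibrin, or iris contact with the wound while the chamber is shallow, can form adhesions that remain long after inflammation has ended. Dexamethasone and meloxicam reduce these responses without abolishing them.

The timing also points towards surgery. The flare and haze clear while the silicone is still present, and stay clear after treatment has stopped. Sustained irritation would more likely cause persistent or recurring flare, progressive adhesions or local corneal oedema near the tip. However, an early response to the implant could also settle, and a tip touching the iris could produce a permanent adhesion. Location may not resolve this, because the wound and drain lie in the same place.

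To attribute the findings, add a sham group with the same flap, chamber entry, supraciliary dissection, washout and drugs, but no drain. Compare peak scores and time to clearing, and record the position and progression of adhesions by gonioscopy, with histology at the end. Similar courses would point to the procedure, while stronger or longer reactions in implanted eyes would implicate the device. With only three affected eyes in 14, a modest difference in adhesion rates will remain hard to establish.

As designed, the study supports transient inflammation and about 21% persistent adhesions after the implantation procedure as a whole, with no slit-lamp evidence of chronic inflammation.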